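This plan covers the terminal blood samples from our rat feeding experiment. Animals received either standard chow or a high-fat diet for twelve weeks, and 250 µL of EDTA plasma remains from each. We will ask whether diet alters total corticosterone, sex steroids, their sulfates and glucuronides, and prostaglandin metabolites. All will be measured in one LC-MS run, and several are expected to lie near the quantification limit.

Scarce analytes could be lost along with their carrier proteins during precipitation, and pretreating with phosphoric acid may make matters worse. We will therefore add internal standards and incubate the unacidified plasma with 0.4 mg/mL proteinase K and 5 mM calcium chloride (37 °C, 15 minutes). Only then will zinc sulfate and methanol be added. After centrifugation, the liquid will go onto HLB at approximately 25% methanol. The benefit is not established for rats, so a pilot will assess spike recovery and native signals, with and without enzyme, in both diet groups.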